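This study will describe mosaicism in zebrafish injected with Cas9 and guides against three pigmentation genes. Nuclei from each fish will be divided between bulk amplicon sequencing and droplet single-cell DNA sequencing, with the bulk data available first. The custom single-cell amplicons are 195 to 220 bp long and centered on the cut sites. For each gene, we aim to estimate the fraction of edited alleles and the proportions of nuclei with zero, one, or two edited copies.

**Expected detection.** We will not take flanking primers as proof that an allele will be seen, since droplet assays can lose much of the signal from deletions exceeding about 40 bp in short amplicons. For each fish and gene, bulk reads will supply the edited fraction E and the proportion L of edited reads with such deletions. Where these are common and leave products shorter than about 170 bp, the number of nuclei will be based on a reported rate of E × (1 − L), which counts only small indels. Elsewhere we will use E.

**Validation.** These limits are weakly established and may not transfer to zebrafish nuclei. A pilot will therefore compare allele rates and indel-length distributions from one suspension measured both ways. Selective loss of long deletions will prompt a review of junction reads, depth per nucleus, and uncalled nuclei. Targets that recover them will revert to E.

**Reporting.** Zygosity at affected genes will be marked as uncertain, because a missed allele can place a nucleus in the wrong class. The formula will not be used to correct observed rates.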